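When you turn ChIP-seq peaks into a list of enhancers or target genes for a factor that binds open chromatin, a false discovery rate (FDR) below 1% against input can leave many peaks that fail validation. For ETS1 in Jurkat T cells, with shallow sequencing of pooled ChIPs, about a quarter of significant peaks lie outside a DNase map from primary CD4+ T cells. Nearly all of these are distal, and they largely fail ChIP-qPCR, while peaks inside the map mostly pass. Keeping every significant peak therefore pads the enhancer list with doubtful sites.

The outside peaks are probably mostly false calls that the FDR misses, since ETS1 favors open chromatin. However, the two groups also differ in position and may differ in strength. Outside peaks could simply be the weakest calls, whether noise or faint binding, in which case a stricter score cutoff might work as well.

Sort peaks by whether their best window, about 250 bp, directly overlaps a DNase-sensitive region. Before discarding any, compare the scores of distal peaks inside and outside the map. Then test about 10 distal outside peaks across their score range and 10 score-matched distal inside peaks by qPCR in two fresh ChIPs. Count a site as passing if its mean input-normalized enrichment is at least twofold over the mean of two negative control regions.

For ETS1 data like these, keep the overlapping peaks. Expect most, but not all, to validate, and accept that you may lose some real sites. Retained CBP and RUNX peaks validate too, but filtering removes about 40% and 70% of those lists, respectively. The primary cell map serves for Jurkat, although it may miss sites open only in the cell line, which comparison with a Jurkat map would settle. Check first with factors besides ETS1, other cell pairings, ATAC-seq maps, or deep sequencing with replicate filtering, and don't assume that the filter carries over to factors that bind closed chromatin.

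For ETS1, CBP and RUNX, the usual FDR cutoff still works within accessible regions in Jurkat. It is also enough for ETS1 promoter peaks, where filtering barely changes the list. And a peak that reproduces in independent ChIPs and disappears when the factor is depleted should stay, whatever a borrowed map shows.

Let the qPCR decide for your own data. If passing follows score in both groups, or both mostly fail, tighten the cutoff. If outside peaks often pass regardless of score, change the map or use it only as annotation. If only inside peaks pass, keep just the peaks that overlap the map.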